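What were your cells doing before you arrived? Some fly cell cultures admit clock proteins to the nucleus only slowly, probably for want of a carrier protein. Assume the cells are normal, and you may report a transport bottleneck as a timer.

E. coli can err the other way, by doing too much. A protein purified from it may already be phosphorylated, probably by the host, which flatters any kinase you test on it. Either way, an unexamined workhorse has written part of your result.

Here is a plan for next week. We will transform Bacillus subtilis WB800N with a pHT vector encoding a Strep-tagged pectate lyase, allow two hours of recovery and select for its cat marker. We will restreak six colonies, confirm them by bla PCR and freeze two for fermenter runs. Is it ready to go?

Once again, nobody has asked what the workhorse gives by itself. Ours resembles the second case, because the thing we detect is there beforehand. We could approve every colony and fill a fermenter with cells that make little enzyme.

WB800N inherited a chromosomal pBR322-derived plasmid, containing bla, ColE1, part of tetA and cat split by neo. So untransformed cells should pass our PCR. Nor can we simply subtract this background, since our vector can recombine with it and yield resistant cells without free plasmid. Change the plan. Use a clean strain such as KO7, or miniprep all six candidates and the untransformed host after lysozyme treatment. Run the DNA uncut and digested beside the starting vector, and freeze only clones with free plasmid and a full set of fragments that the host lacks.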